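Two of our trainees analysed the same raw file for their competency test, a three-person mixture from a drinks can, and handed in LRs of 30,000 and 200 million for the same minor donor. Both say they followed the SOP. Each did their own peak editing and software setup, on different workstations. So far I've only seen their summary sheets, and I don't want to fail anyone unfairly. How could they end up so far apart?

Most likely they gave the software different peaks. A gap of nearly four orders of magnitude is far beyond normal run-to-run variation, which is usually within about tenfold. A minor donor's alleles sit among stutter and noise, so deleting a few real peaks, retaining an artefact or filtering out stutter that the software expects to model can move the LR a long way.

Next I would suspect the setup. One may have chosen a different contributor number or conditioned on a known donor, such as the drinker, which can sharply raise the minor's LR. The workstations may also hold different analytical thresholds, kit models, allele frequencies, theta values or software versions. Less likely, one run failed to converge.

They may also have copied different statistics from the output, such as a sibling LR and an unrelated one. If you use MaSTR, check that both reported the Overall LR. Its Simple LR does not hold the donor to one contributor position across loci and can be several orders of magnitude higher for a minor.

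Ask for both full reports, input tables and edit histories before anything is rerun. Check the reported figures, propositions and settings, then compare the peak lists and per-locus LRs side by side. A gap concentrated at a few loci points to editing, while a shift across most suggests settings or assumptions. To confirm, run both inputs on one workstation with identical settings. If the gap persists, it is probably the editing, and if it closes, change one setting at a time to find the cause. If identical inputs and settings still disagree, check convergence and repeat with longer chains.

For a fair benchmark, have an experienced analyst work the raw file blind, and ask each trainee to explain their decisions separately. Grade the reasoning, because the higher LR is not necessarily better, even for a true donor, especially if the reference profile guided the editing. A clear departure from the SOP calls for targeted retraining and a fresh sample. If both made choices the SOP allows, or the workstations were configured differently, neither should fail for it. Fix the procedure or configuration, and check whether casework was affected.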